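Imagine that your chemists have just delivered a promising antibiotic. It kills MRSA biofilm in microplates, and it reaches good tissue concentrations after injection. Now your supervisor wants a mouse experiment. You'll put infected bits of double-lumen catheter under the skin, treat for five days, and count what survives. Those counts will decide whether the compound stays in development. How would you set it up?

Most of you would snip off little tubes and slip them in. But picture one a few days later. Is blood flowing through it? No. And what's in the ends? They're packed with tissue and immune cells. Your compound may work beautifully outside while barely reaching the bacteria inside. Then you sonicate, everything lands on the same plate, and a good compound looks useless.

So turn the tube into a canoe. Cut it lengthwise before it ever meets the bacteria, and make sure you've opened both channels. Then capsize the canoe: implant it open side down, right against the tissue. Do that for the controls too, and look again before you close, in case one has rolled over.

I can't promise how much you'll gain, because the evidence is slim. Start with a small run of vehicle against a reference drug, say intraperitoneal vancomycin at 55 mg/kg twice daily for five days, and include whole tubes to see the difference yourselves. And remember that success on a canoe doesn't prove you can cure a closed catheter.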